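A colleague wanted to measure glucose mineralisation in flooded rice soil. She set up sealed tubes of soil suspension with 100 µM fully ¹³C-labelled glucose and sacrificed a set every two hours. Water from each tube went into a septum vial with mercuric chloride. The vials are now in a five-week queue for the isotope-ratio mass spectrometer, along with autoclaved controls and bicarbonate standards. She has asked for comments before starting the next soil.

Most people would check that the controls are blank and the standards stable, then fit a line. Neither check contains live cells, so neither shows whether the poison worked. Metabolism can persist even at about 4 mM mercuric chloride. Binding by sulfide or organic matter may contribute, but the cause and frequency are unknown. Respiring just a twentieth of her glucose in the queue would add 30 µM ¹³C, flattening the slope if it happened in early vials and steepening it in late ones.

The next run needs a separate record of glucose consumption.

1. Test fixation first. Add label to poisoned water from a live suspension, and analyse some vials immediately and others after five weeks. If labelled CO₂ rises, improve fixation or shorten the wait.
2. Take 5 ml from every sacrificed tube, including those at time zero. **Freeze 2 ml straight away, without poison, at −20 °C or below.**
3. Seal 3 ml in a nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride, handled as hazardous waste. Filtering both portions at 0.2 µm and chilling the vials are sensible, though no guarantee.
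4. Quantify labelled and unlabelled glucose in the frozen portions by gas chromatography–mass spectrometry against salinity-matched standards.
5. Acidify each vial with 50 µl of 20% phosphoric acid and measure dissolved inorganic carbon (DIC) and its isotopes. Calculate E = [DIC] × (sample ¹³C atom fraction − natural atom fraction).
6. **Reject and report any vial whose E exceeds six times the labelled glucose lost by more than the combined measurement error.** Lower values are expected because cells also grow and ferment, so minor failures may escape.
7. Fit the remaining values against time, allowing for headspace CO₂ and dilution, and divide by the labelled fraction of the glucose. Tubes sampled once need no correction for earlier withdrawals.

Her first run has no frozen portions, so its rate should be reported as unverified.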